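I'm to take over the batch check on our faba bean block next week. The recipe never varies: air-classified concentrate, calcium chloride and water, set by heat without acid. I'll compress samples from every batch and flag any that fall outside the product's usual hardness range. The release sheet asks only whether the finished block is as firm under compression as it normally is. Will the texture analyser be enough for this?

I know that calcium can reduce the hardness of heat-set faba gels without clearly shifting their small-strain modulus, G′. That would matter if I were comparing recipes with and without calcium and using compression to say which was stiffer.

Here I have one fixed recipe, and the sheet makes no claim about stiffness or the protein network. It asks for firmness under compression, which is exactly what hardness measures. I don't need a rheometer. I'll keep the usual sample size, temperature and instrument settings, log hardness, and flag batches outside the range.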